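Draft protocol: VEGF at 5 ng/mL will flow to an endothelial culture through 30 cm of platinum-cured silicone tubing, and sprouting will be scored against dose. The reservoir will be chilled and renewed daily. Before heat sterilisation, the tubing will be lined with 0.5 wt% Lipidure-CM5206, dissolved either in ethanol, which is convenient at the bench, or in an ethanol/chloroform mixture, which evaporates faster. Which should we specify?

Comments: Decay of VEGF in the reservoir is the usual concern, but chilling and daily renewal address it. The choice turns instead on how an unreactive coating gets a foothold in rubber. A solvent that expands the rubber probably admits polymer chains, which are caught when it contracts. A gentler one preserves the shape but may leave nothing firmly attached.

This tubing is largely PDMS, which ethanol barely swells. If the lining fails, VEGF could be lost along the bore, and weak sprouting would be blamed on the cells.

In PDMS channels, Lipidure from ethanol can leave albumin adsorption essentially unchanged, while the chloroform-rich recipe gives blocking that tolerates ethanol washes and heat sterilisation. Tubing usually contains silica filler and may behave differently, so prefer the second option, subject to a check.

1. In a fume hood, dissolve 71 mg of polymer in 1 mL ethanol plus 9 mL chloroform, using glass and PTFE.
2. Remove plastic connectors. Briefly fill and drain an offcut, and look for lasting distortion before treating full lengths.
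3. Dry until the dimensions return and the mass is constant, then sterilise and rinse with buffer.
4. Run 5 ng/mL VEGF through untreated, ethanol-coated and mixture-coated lengths at the working flow. Adopt the mixture if outlet assays show better, adequate recovery.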